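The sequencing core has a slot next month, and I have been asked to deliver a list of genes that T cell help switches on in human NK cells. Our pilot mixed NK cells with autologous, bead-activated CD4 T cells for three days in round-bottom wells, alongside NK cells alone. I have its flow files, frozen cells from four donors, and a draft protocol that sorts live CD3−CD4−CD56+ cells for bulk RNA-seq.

My gene list depends on which cells reach the tube. NK cells touching activated T cells can acquire CD3 and stain dimly for CD4. The draft would discard these, and they are probably the ones that received help, so expression differences could shrink.

I will label NK cells with CFSE before mixing, controls included, and keep T-only wells. After dispersing conjugates with EDTA and pipetting, I will sort live, dye-positive singlets with NK markers, allowing for dye dilution. CD3 and CD4 come last. Negative and dim events stay, and only those as bright as T cells in that well go. An NK-only boundary would cut too low.

For purity, I want at least 95–98% labelled NK cells and under about 0.5% T cells or conjugates.

The effect on expression is reasoned, not established, so I will also sort some CD3-dim NK cells separately, check by microscopy that they are single, and compare their CD5, CD4 and CD40LG transcripts with sorted T cells. Borrowed protein should bring little T cell RNA.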